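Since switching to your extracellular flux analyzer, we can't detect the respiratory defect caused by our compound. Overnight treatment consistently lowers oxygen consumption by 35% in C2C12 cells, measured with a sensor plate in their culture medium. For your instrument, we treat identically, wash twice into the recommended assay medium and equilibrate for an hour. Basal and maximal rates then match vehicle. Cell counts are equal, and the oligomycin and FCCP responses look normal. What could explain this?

The likeliest explanation is that the compound washes out. Your sensor plate measures cells with it still present, whereas two washes and an hour of equilibration give a reversible effect time to disappear. Normal oligomycin and FCCP responses suggest that the assay itself is working.

I'd consider the causes in this order:

1. The effect needs continued exposure. Include the compound at its treatment concentration in the washes and final assay medium, with matched vehicle in controls. Assay medium usually lacks serum, so the free concentration may be higher, and it's worth including threefold and tenfold lower doses.

2. The assay medium bypasses the defect. It often has different glucose, pyruvate and glutamine levels from culture medium and lacks the fatty acids supplied by serum. Match your culture concentrations, and try omitting pyruvate or supplying palmitate bound to BSA with carnitine if you suspect a fuel-specific effect.

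3. The cells are in a different state. C2C12 cells begin differentiating at confluence, which changes their metabolism, so match the density and days in culture between the two plates.

You can separate the first two on one plate. Compare vehicle, overnight treatment with washout, overnight treatment with compound maintained, and untreated cells given compound through the first injection port, in both standard and matched media. Use at least five wells per group and follow the injection for 30 to 60 minutes before adding oligomycin. Finish with rotenone and antimycin A, at 0.5 µM each, to subtract nonmitochondrial oxygen consumption.

If the defect returns with compound maintained, washout was the cause, and a rapid fall after injection would point to a direct effect on respiration. If it appears only in matched medium, substrate supply is responsible.

If neither restores it, repeat the sensor plate measurement before and after the same washes and equilibration. Include cell-free wells containing compound, since colored or fluorescent compounds can interfere with optical oxygen sensors.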